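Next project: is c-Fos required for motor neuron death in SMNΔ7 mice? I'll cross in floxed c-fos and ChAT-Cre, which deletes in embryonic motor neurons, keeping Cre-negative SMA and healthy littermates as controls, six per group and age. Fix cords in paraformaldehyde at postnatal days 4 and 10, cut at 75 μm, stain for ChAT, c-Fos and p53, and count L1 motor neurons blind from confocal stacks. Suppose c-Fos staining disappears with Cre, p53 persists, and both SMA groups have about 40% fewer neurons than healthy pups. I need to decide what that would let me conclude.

Counting by ChAT was established on healthy motor neurons, and it relies on living cells keeping enough marker to be seen. Mine are immature and sick, so could faint cells be scored as dead? Neonatal motor neurons already express ChAT well, and L1 loss is an established feature of this model. A Cre knock-in might lower ChAT somewhat, but to hide a rescue it would have to make roughly 40% of the neurons invisible. That seems unlikely if the remaining cells stain clearly. Antibody penetration through 75 μm of permeabilized neonatal cord should also be adequate, and my stacks will reveal any dim centre.

Conditional deletion relies on the protein being gone before the death process starts. Here Cre acts in the embryo, c-Fos is short-lived, and the loss is largely postnatal. The disappearance of staining at day 4, when Cre-negative SMA neurons show it, makes late or incomplete deletion a poor explanation.

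Early deletion could allow other Fos family members to compensate. I have no evidence of that here, and even if they did, the neurons would still be dying without c-Fos.

I would conclude that c-Fos in motor neurons is not required for their death at L1 in SMNΔ7 mice through day 10. Similar loss at both ages argues against a substantial delay, although I could miss slight protection. Persistent p53 shows that its accumulation does not need c-Fos, which fits c-Fos being a downstream or parallel marker of stress, without establishing which.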